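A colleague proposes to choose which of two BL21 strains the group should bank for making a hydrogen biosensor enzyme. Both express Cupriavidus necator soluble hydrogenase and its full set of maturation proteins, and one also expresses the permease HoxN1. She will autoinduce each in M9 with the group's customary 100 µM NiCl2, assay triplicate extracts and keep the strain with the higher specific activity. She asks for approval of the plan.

The replication is sound, but comparing only at 100 µM could lead her to bank the wrong strain. Under these conditions, 1 µM supplies the soluble enzyme with or without HoxN1, and at that dose the permease gives two to three times the activity. Raising nickel to 25–100 µM offers no improvement or depresses activity, markedly so with HoxN1. Her design could therefore hide the advantage she is looking for.

The customary dose does suit some systems. With IPTG induction in mineral medium, the regulatory hydrogenase gains up to 100 µM, although this is not well replicated. Laboratories' results differ, with no established explanation, so she should measure the response herself.

I recommend growing both strains in triplicate at 0, 1, 25, 100 and 500 µM NiCl2, with final optical density recorded beside specific activity. For each strain, she should find the lowest dose at which activity is full and growth acceptable. She should then compare the strains at those doses and bank the better one, with its nickel concentration on the stock record.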